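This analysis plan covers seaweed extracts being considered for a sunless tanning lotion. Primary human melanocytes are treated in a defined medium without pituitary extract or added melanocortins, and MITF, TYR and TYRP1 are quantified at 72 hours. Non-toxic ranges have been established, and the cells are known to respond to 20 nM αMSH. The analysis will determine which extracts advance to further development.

Ranking extracts only against vehicle would wrongly reject any that amplify keratinocyte signals, since these cultures lack that input. The positive control would pass regardless, as it supplies its own stimulus.

**Design.** No extract will be rejected until tested with a priming dose of αMSH, defined as the highest concentration leaving transcripts, tyrosinase and melanin at baseline. We will titrate 0.02 to 20 nM for each donor, because the suggested 0.2 nM rests on slim evidence from mouse cells. Extracts will run primed and unprimed, beside vehicle, priming-only and positive controls, in solvent-matched, phenol red-free medium.

**Primary analysis.** We will calculate 2^(−ΔΔCt) for primed extract versus priming alone, and for unprimed extract versus vehicle. Two-way ANOVA on ΔCt will test the extract-by-αMSH interaction. Runs in which priming alone induces expression will be repeated at a lower dose.

**Decision.** Dose-dependent hits will advance if primed cultures also show greater L-DOPA oxidation (475 nm) and cellular and secreted melanin (405 nm), after extract blank subtraction and protein normalization. Those requiring priming will be classed as potentiators. Efficacy on skin will need separate testing.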